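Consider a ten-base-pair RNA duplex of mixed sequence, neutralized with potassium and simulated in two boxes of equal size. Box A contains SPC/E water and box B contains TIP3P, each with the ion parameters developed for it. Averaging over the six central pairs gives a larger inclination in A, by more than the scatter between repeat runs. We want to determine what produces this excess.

Inclination responds both to water and to bound cations, which plausibly compact the helix by screening phosphate repulsion. Binding depends on ion parameters as well as ion numbers, and set A favors major-groove and phosphate contacts.

Write I(w,p) for water w and ion set p, and take I(B,B) as the baseline. Let water A add W, ions A add P, and their combination add a further X. Then

I(A,A) − I(B,B) = W + P + X.

One difference cannot determine three unknowns, and correlating water bridges with inclination supplies no further equation. Exchanging ion sets, with boxes and ion numbers unchanged, supplies two:

I(B,A) − I(B,B) = P

I(A,A) − I(A,B) = P + X.

Their mean, P + X/2, is the average ion effect. Subtracting it from the original gap leaves the average water effect, W + X/2. Their difference is the interaction X, which should be reported if it exceeds noise.

The mechanism also predicts that bound-ion counts follow p. Test this using nearest-RNA-atom distances, with cutoffs at the minima near 3.5 and 6.3 Å. Ions probably dominate, but support is sparse, so these diagnostic swaps must decide.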